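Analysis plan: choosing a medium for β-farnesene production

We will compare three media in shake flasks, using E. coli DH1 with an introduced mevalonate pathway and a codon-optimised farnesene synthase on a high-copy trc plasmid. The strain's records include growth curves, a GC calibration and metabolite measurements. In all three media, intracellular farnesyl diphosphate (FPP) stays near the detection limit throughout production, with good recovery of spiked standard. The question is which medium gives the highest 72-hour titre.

We will keep the existing strain and compare the media directly. Moving a synthase to T7 in a DE3 host comes first when trc may be providing too little enzyme, so that FPP builds up and inhibits mevalonate kinase. Here FPP is barely detectable in every candidate medium. The synthase is keeping pace with its supply, and there is no backlog for a stronger promoter to clear.

1. Six independent starter cultures will each be split among the three media. Each starter forms a block, so differences between inocula will not be mistaken for medium effects.
2. Flasks will be filled to one quarter, induced at the same cell density with the same IPTG dose, and overlaid with one-fifth volume of nonane. They will occupy randomised shaker positions at 30°C.
3. Product and optical density will be recorded 24, 48 and 72 hours after induction. GC samples will contain an internal standard and be injected in random order.
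4. Titre will be calculated as the concentration in the overlay multiplied by its volume at sampling and divided by the aqueous volume. Using the volume at sampling accounts for evaporated solvent.
5. Repeat injections will be averaged, leaving one value per flask at each time. Flasks will be excluded only for documented contamination or handling failure.
6. Log-transformed final titre will be modelled with medium and block as factors. We will report pairwise ratios with Tukey-adjusted 95% confidence intervals and inspect the residuals.
7. Earlier titres and product per unit of optical density will be secondary outcomes, helping to distinguish extra growth from greater output per cell.
8. We will adopt the medium with the highest titre, or the cheaper one if the leaders cannot be distinguished.

Should more product be needed afterwards, the low FPP points to precursor supply or expression burden as the next thing to examine.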